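A microscopist who sees two fusion proteins associating at a nerve terminal would naturally think it ready to release transmitter. Yet the fluorescent signal persists when a third, essential protein is cut, probably because the remaining two still pair. Evidence that some parts are assembled cannot certify the whole machine.

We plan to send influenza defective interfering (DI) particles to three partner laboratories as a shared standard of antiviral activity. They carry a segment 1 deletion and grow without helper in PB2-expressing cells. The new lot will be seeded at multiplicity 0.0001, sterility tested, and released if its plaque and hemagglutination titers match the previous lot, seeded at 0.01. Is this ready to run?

The release criteria measure something short of the promised activity. Wherever a readout can persist without an essential component, it will pass defective material. Here the titers resemble the fluorescence, and the DI segment is the unseen third protein. Partners could receive a feeble standard and overrate everything compared with it.

The plan needs revising. Cell-supplied PB2 makes the segment unnecessary for growth. At very low multiplicity, titers can hold while DI RNA falls and suppression weakens over tenfold, probably because particles lacking the segment accumulate.

1. Keep 0.01 as the starting condition, and requalify after any change of seed or scale.
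2. Measure deletion-junction RNA in replicate, dividing by the mean of segments 5 and 8.
3. Compare old and new lots in non-complementing cells at a challenge multiplicity of 0.01, since a challenge of 10 can hide differences.
4. Count plaques on non-complementing cells, and release the lot on interference, supported by RNA content and titer.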